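When is "off" really off? Genes for importing and activating benzoate can be impossible to clone together in bacteria, even uninduced. Probably a trickle of expression, acting on traces in the broth, gradually ties up an essential cofactor.

In isolated retina, drugs intended to silence signals from rods and cones can leave output neurons responding to light, probably because some receptors escape full blockade. In both cases, a supposed zero seems to conceal enough activity to matter.

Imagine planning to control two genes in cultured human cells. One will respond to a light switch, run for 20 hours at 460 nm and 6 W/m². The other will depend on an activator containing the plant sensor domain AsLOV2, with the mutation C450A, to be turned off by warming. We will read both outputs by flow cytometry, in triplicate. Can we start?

Independent control requires a disabled sense to stay silent, yet faint activity can achieve much in a day. The mutation, like the retinal drugs, blocks the expected route, while the long exposure, like bacterial growth, gives any remainder time. Lighting one gene could shut down the other, suggesting a biological link that isn't there.

In *E. coli*, C450A guards against brief handling light, but 16 hours at this intensity switches such activators off. In human cells that remains a suspicion, so first test the activator alone: dark, lit for 20 hours, and warmed in darkness. Monitor the medium's temperature and include an insert-free activator. If light suppresses only the hybrid, shorten the exposure and retest.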